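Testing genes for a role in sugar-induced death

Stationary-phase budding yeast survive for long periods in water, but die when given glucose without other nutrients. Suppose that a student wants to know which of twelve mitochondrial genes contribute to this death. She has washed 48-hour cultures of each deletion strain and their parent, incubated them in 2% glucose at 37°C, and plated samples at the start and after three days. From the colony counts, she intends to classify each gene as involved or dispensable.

Counts like these usually arise from borrowing the glucose concentration of growth medium, 110 mM. Killing, however, levels off near 10 mM. Extra sugar barely changes the parent's survival, yet it can erase a roughly thousandfold benefit from a deletion. Doses that kill equally are therefore not equally open to rescue.

Before classifying anything, expose the parent to 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose, holding age, density, temperature and duration constant. Select the lowest concentration that gives maximal killing, making sure that colonies remain countable. Test all twelve deletions there and at 110 mM.

Survival, S, is final divided by initial colony-forming units, and protection is log10(S_mutant / S_parent). Estimate the difference in protection between doses, with a confidence interval. Confirm that glucose remains in the low-dose supernatant, and check hits by reactive oxygen and propidium iodide staining at one hour.

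Rescue confined to low glucose is reported as dose-dependent. These approximate figures rest on one auxotrophic background, so each laboratory needs its own titration.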